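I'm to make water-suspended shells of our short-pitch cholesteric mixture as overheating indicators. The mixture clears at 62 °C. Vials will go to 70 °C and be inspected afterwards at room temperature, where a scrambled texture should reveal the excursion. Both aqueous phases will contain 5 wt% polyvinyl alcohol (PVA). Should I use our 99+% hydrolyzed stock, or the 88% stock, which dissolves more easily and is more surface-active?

These indicators get read after a round trip: the material under the stabilizer loses its order and then regains it. A coating that suits one phase needn't hold through that journey. Parts of it might sink into the disordered liquid, then be pushed out as order returns, leaving bare interface. That explanation is untested, but it tells me that easy shell production is too narrow a basis for choosing.

Here the suspect parts are PVA's residual acetate groups, plentiful in the 88% stock, and order returns as the vials cool through 62 °C. Shells with 5 wt% of an 80–89% grade can survive heating, yet burst within seconds of that return. I could lose exactly the indicators that had something to report.

So I'll use the 99+% stock, inside and outside, dissolving it at 90–95 °C. Grades of at least 98% keep such shells intact. They also largely or entirely remove the change in surface alignment just below clearing, but I don't need that. My signal will be the irregular fan texture left after cooling, which reorganizes very slowly.

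The survival evidence comes from one family of mixtures, so I'll first take a small sample to 70 °C and back, approaching clearing at 0.3 K/min and counting intact shells before and after.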